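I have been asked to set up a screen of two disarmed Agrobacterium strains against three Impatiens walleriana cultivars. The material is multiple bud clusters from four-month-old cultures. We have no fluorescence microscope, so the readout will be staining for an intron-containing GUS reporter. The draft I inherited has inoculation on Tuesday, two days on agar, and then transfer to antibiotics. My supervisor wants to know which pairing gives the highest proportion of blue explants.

Those two days worry me most. Impatiens bud clusters barely transform in that time, so all six pairings could stain blank and leave me nothing to rank. Switching the reporter to GUS does not change the six or seven days of contact this tissue needs.

Simply leaving the agar plates longer would invite overgrowth. Almost dry paper can hold the bacteria back for up to ten days, so I must change the support and the timing together.

I will soak 5 mm clusters for 30 minutes in bacteria at OD600 0.5, in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. After drawing off the liquid, I will put ten in each 100 mm dish, on filter paper with about 40 µL of that medium and no agar. They get six dark days at 24°C, with checks for drying and slime.

The timing rests on limited evidence, and my strains and cultivars may differ. I will check three, five, six, seven and nine days, staining everything at the same interval after inoculation.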